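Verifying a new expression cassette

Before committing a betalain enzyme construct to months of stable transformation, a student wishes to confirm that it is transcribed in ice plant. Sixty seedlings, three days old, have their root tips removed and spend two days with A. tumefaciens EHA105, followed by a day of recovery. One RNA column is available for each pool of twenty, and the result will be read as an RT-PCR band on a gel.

Most people would first extract the roots, because that is where the seedlings were cut. This invites a false negative. Although the cut improves transformation, expression from this strain appears predominantly in the cotyledons, and GUS staining reveals none in roots. The student should therefore detach the cotyledons, blot and freeze them promptly, and extract them without the rest of the seedling, which would probably dilute the message. As this distribution is not widely tested, companion seedlings given intron-containing GUS should be stained whole to verify it.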